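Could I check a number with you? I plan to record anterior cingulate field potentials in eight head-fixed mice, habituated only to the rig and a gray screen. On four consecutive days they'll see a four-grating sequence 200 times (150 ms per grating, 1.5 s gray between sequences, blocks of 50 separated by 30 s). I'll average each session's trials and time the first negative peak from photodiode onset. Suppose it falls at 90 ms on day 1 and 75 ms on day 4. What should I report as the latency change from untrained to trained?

A session average gives the typical waveform over the time it took to collect. Each of your trials lasts 2.1 s, so 200 trials and three breaks take about eight and a half minutes. The mice have never seen the gratings, which makes day 1 their first few minutes of experience.

Could they learn enough in those minutes to spoil the baseline? Some adaptation is likely, mostly in amplitude, but lasting plasticity to repeated visual stimuli generally emerges over hours and between sessions, helped by sleep. The peak would have to move early and substantially to shift the whole average. Any early shortening would also pull day 1 toward the trained value, making your difference slightly conservative, and short-term adaptation enters both days' averages. I'd keep all 200 trials.

So report that the first negative peak came 15 ms earlier, from 90 ms untrained to 75 ms trained, a reduction of about 17%. Calculate the difference within each mouse, and give the mean and confidence interval with n = 8.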